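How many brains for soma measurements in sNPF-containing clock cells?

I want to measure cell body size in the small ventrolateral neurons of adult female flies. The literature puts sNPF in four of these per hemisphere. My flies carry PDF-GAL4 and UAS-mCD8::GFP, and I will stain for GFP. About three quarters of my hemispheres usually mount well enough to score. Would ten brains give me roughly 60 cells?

Yes. Peptide maps mislead when the driver is barely active in the cells you want. That is a concern with sNPF-GAL4, which can label essentially no s-LNvs in females and under half a cell per hemisphere in males, even with a strong, antibody-stained reporter.

Your flies carry PDF-GAL4, which reliably labels those four cells, so the anatomical count is the right one to use. Ten brains × two hemispheres × four cells × 0.75 gives about 60 cells. Go ahead with your dissections.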